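A flash of light can weld a modified drug to the protein pocket it occupies. Researchers usually believe the result only if plenty of ordinary drug prevents the attachment. Yet real pockets for weak, oily drugs can fail that test, possibly because both molecules fit inside. A safeguard modelled on well-behaved cases can throw out the awkward ones.

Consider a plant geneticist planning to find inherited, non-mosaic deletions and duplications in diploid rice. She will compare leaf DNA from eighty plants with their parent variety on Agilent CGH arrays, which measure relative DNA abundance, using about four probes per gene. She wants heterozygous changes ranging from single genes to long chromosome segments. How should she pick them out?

She too needs an acceptance rule for cases that cannot all give equally emphatic evidence. Her equivalent of the awkward pocket is the single-gene change, although her difficulty is statistical. The usual algorithm, ADM-2, rewards both the height and the length of a signal. In human DNA, real changes covering few probes often barely score 6, while long, faint artifacts can beat 8. Demanding 8 can halve the real discoveries and leave the list little cleaner. Rice needs its own check, but she risks a catalogue stripped of single-gene events.

She should start at threshold 6, allowing calls as short as two probes, and then ask whether individual probes approach a whole copy's gain or loss. At least a third, and two in a three-probe call, should reach +0.5 or −0.8 on the log2 scale. She should view every profile herself and confirm candidates by quantitative PCR. Before fixing the settings, she should run known small rice variants, loosening the height cutoffs if their signals fall short.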